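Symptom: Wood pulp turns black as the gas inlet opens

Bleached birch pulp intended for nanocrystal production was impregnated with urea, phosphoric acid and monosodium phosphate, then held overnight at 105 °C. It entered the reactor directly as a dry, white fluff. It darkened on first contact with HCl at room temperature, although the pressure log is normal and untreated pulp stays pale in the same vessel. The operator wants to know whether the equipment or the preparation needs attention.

Likely cause: The cure was incomplete. Leftover urea or its breakdown products appear to trigger the blackening, although the mechanism is unknown. The pale untreated pulp makes an equipment fault unlikely.

Remedy: Discard the black material, because the damage is permanent. Treat unexposed or fresh pulp as follows.

1. Add up the starting dry masses of pulp and reagents, leaving out hydration water. Subtract the urea to estimate the final mass. Retained ammonia will add slightly to it.

2. Hold the pulp at 105 °C in a ventilated oven and plot its weight. Expect rapid drying, a straight decline for roughly a day and a half, and then a slower tail as labile products decompose.

3. Remove it when that tail is almost flat near your estimate, usually after two to three days. These times rest on one formulation, so follow your own curve. A light brown surface is acceptable, whereas whiteness proves nothing.

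4. Blend it, let it regain about 6% moisture and test a little in HCl. Extend the cure if the sample goes black.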